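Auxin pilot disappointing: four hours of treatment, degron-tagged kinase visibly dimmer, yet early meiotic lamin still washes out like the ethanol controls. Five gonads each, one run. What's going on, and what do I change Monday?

Most likely you still have enough kinase to keep lamin extractable, since dimmer is not gone. Five gonads in one run could also hide a partial effect, so don't abandon the hypothesis yet.

1. Depletion may be incomplete. Use fresh, dark-stored plates at 4 mM auxin, and measure early meiotic signal against an untagged strain. If it plateaus above background, check that your TIR1 is homozygous, germline-expressed and not silenced.

2. Four hours may be too short. Lamin phosphorylated before treatment may stay that way, and nuclei move only about one row per hour. Treating for 12 to 24 hours lets you score nuclei that entered meiosis without the kinase.

3. Extraction can miss a partial defect. Lamin may still wash out yet fail to shift from rim to nuclear interior at meiotic entry. In unextracted gonads, measure the background-subtracted rim-to-interior ratio in single equatorial confocal planes. A smaller fall from mitotic to transition zone nuclei than in ethanol controls suggests impaired loosening.

4. The extraction may be too harsh. Premeiotic nuclei in the same gonad should retain lamin. If they don't, reduce the detergent or time.

5. Another kinase may compensate, or this one may not be involved. Consider this once depletion is convincing and both readouts look normal, and test a null allele or double depletion.

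On Monday, start 4, 12 and 24 hour treatments, staggered so that you dissect age-matched animals together, with ethanol and buffer-only controls. Score 10 to 15 gonads each, blind, measuring the ratio in the buffer-only sets, and repeat the best condition twice. Include a known readout of the kinase if you have one, because it separates residual activity from a true negative. Check DAPI too, as long depletion may shift the stages.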